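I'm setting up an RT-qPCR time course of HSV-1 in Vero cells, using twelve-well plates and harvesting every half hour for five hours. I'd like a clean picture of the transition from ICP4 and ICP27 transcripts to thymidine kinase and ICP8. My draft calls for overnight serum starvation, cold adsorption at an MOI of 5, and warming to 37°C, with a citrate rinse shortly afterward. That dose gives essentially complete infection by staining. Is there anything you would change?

The biggest improvement is to run the infection at 39°C. With cold binding and 37°C, expect the earliest and latest cells to begin expression about three hours apart, so neighboring harvests will contain overlapping stages. Much of the spread seems to originate after genomes enter the nucleus. Your citrate rinse acts before that and is unlikely to help, although this is an inference.

Also raise the MOI to about 20. Complete staining shows that cells were infected without telling you when they started. The extra virus cuts the wait between the first cell and the median cell by about half, though the spread of the middle half stays similar.

Leave out the starvation, which offers no evident gain at this dose and temperature. Adsorb for an hour at 4°C with rocking every 15 minutes, then give one cold PBS wash. Warm quickly to 39°C and count from that moment. The small-chamber recipe is one volume of ice-cold medium, to guard against overheating, followed at once by four volumes at 42°C. Your wells are larger, so try it in a spare well with a thermometer and adjust as needed.

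Keep the cells at 39°C until lysis. Use a separate plate for each harvest so the others never cool, because running a few degrees below 37°C can delay onset by more than an hour. Take matching 39°C mocks at every time, and check that heat does not move your reference genes.

Do one pilot first, as the benefit is known chiefly from a CMV promoter that itself responds to heat. Film a reporter for a native viral gene every ten minutes at 37°C and 39°C, with a few hundred nuclei in each replicate well. Fit each early trace with a quadratic and call its baseline crossing the onset. Compare the interquartile range and the first-to-median interval, remembering that one outlier can distort the latter.

Don't count on the improvement extending to late genes. If you need physiological temperature or a low dose, keep it and accept broader transitions.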